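## Some proliferation markers partly recover at the top dose

More CDK4 inhibitor does not always mean less E2F-regulated protein. In RB-proficient prostate cancer cells, atirmociclib suppresses these proliferation markers at lower doses, but several partially recover at 4 µM. The more selective inhibitor AU2-94 lowers them progressively as the dose rises.

This matters whenever you titrate a nominally selective CDK4 inhibitor into the micromolar range, or pick one high dose to ensure full inhibition. If you expect a fall to a plateau, you risk overestimating suppression at the top dose, discarding a real rebound as a bad blot, or crediting CDK4 with effects it does not cause.

Be alert to bands that strengthen again, cells accumulating in G2/M rather than G1, or growth inhibition in cells lacking RB. Atirmociclib causes G2/M accumulation in some lines. In an RB-deficient line, it reduces colony formation at 2–4 µM and raises cyclin B1 and FOXM1 at 4 µM.

## Atirmociclib inhibits more than CDK4

In enzyme assays, atirmociclib also inhibits CDK6 and CDK9 at roughly 25 times its inhibition constant for CDK4, and CDK2 and CDK1 at a few hundred times that value.

A possible explanation for the rebound is that high doses reach other CDKs in cells and shift the population into G2/M, where proteins such as cyclin B1 are abundant. Alternatively, another target could change how these proteins are made or degraded. The rebound does not always come with evident G2/M accumulation, so measure both proteins and DNA content.

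## Check the top dose against lower doses

Treat cells for 24 hours with vehicle, your top dose and a few lower doses, in triplicate. Split each sample between DNA staining and a blot for phospho-RB, cyclin B1, FOXM1 and TK1. Include an RB-deficient line and a more selective inhibitor as controls, and measure growth at matching doses.

Plot the results without forcing a steadily falling curve. Lowering the dose is a workable way to study CDK4, though it does not guarantee that other kinases are spared.

## Choosing a dose for other drugs and cells

The rebound is known for atirmociclib after a day's treatment, in prostate cancer cells with or without the androgen receptor. Run the same check for other inhibitors, cell types or treatment times. Activity against other CDKs is a reason to look for a rebound, but do not rely on inhibition constants to forecast one.

Keep your top dose if markers stay down, G2/M does not increase and RB-deficient cells grow normally. Otherwise, do your CDK4 mechanism work at a lower dose that both suppresses the markers and gives G1 arrest.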